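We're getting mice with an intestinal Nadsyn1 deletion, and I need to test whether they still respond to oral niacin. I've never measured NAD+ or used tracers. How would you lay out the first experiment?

I'd compare knockouts with Cre-negative floxed littermates, each given vehicle or niacin, using five or six sex-matched mice per group. Make sure your niacin is nicotinic acid, because nicotinamide bypasses Nadsyn1. Have an LC-MS core do the measurements, and rehearse on a few wild types first.

After a four-hour morning fast, gavage 50 mg/kg, neutralized, at 10 mL/kg, and collect at two hours. Use 13C6-nicotinic acid if possible. The d4 version also works, but redox cycling removes one deuterium, so count both d3 and d4 products.

Under terminal anesthesia, take jejunum, ileum, liver and plasma. Flush the gut with cold saline and freeze tissues immediately in liquid nitrogen, since slow collection costs you NAD+. The core will need about 20 mg, weighed frozen. Save adjacent epithelium to confirm the deletion.

Request labeled and unlabeled NAD+, nicotinamide, nicotinic acid, their ribosides and NaAD, the substrate of Nadsyn1. Total NAD+ per milligram against each genotype's vehicle tells you whether the mice respond, while labeling helps show how. Test the genotype-by-treatment interaction by two-way ANOVA.

A block should give NaAD accumulation with little labeled NAD+, but total NAD+ may still rise. If enough nicotinic acid riboside accumulates, the intestinal enzyme BST1 can swap its labeled base for unlabeled nicotinamide, making nicotinamide riboside that bypasses Nadsyn1. Suspect this if unlabeled NAD+ rises along with labeled nicotinic acid riboside and unlabeled nicotinamide riboside.

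Some NAD+ labeling can still come from nonepithelial cells or nicotinamide released by the liver, so if it's substantial, repeat with isolated epithelium at 15 to 30 minutes.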